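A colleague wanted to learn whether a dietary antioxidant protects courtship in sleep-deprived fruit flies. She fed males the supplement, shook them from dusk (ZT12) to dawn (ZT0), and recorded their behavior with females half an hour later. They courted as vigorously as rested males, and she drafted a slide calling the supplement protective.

Overnight shaking is the usual first choice, but unsupplemented males also court almost normally afterward, leaving little to protect. Courtship declines with ZT16-ZT4 shaking and suffers badly after 16 hours. These timings have limited support, so she should verify them in her stock.

She should test both diets undisturbed, after ZT12-ZT4 at 15 seconds per minute, and after ZT20-ZT4 at 30 seconds per minute. The shaken groups share total agitation and stopping time, so an extra deficit after 16 hours implicates lost sleep. Protection would mean that the supplement narrows this gap.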